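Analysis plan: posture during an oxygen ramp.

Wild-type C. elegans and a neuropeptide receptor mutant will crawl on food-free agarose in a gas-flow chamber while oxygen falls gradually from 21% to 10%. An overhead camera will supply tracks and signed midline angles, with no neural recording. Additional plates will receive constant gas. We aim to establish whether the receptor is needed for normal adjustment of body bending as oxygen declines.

Every posture will be divided into undulation and turning before genotypes are compared. Because these tend to change in opposite directions, responsive and unresponsive strains could look alike in summed absolute angles. Side-based and phase-based measures could be equally uninformative.

One PCA of wild-type travelling and turning postures will define the eigenworms for both strains. With the first two as the columns of E, angles θ yield undulation u = EEᵀθ and turning r = θ − u. Our outcomes will be Σ|uᵢ| and Σ|rᵢ|, with Σ|θᵢ| reported alongside.

Forward-moving frames will be aligned to ramp onset and averaged per animal over baseline and ramp periods. We will compare each outcome's change between genotypes and against constant gas, across replicate plates. Pauses and reversals will be examined apart.

Evidence for the approach covers few conditions, so we will require about 85% or more variance in four components, wave frequency that follows speed, and residuals that reflect path curvature rather than tracking failures. A severely abnormal mutant gait will require fresh validation.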